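Arrestin recruitment assays are meant to show whether a drug activates a receptor, by producing a light signal when arrestin approaches it. With the spontaneously active receptor P2Y1, however, high expression brings arrestin in beforehand. The baseline rises until treated and untreated cells can look identical.

Transcriptional reporters are used to compare the strength of protein variants. A day after heavy transfection, a weak variant may match a strong one, probably because the response has saturated. Less plasmid or an earlier reading can separate them.

Both methods can return a false "no difference" when one ingredient is too abundant.

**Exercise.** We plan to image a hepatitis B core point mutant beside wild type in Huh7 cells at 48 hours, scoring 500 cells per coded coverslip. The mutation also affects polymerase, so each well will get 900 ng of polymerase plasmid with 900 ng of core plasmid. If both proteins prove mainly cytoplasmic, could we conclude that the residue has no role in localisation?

**Solution.** This would be another null result obtained with a component in excess. Polymerase corresponds to the crowded receptor, and mutant versus wild type to the two variants. The resemblance is one of pattern only. What is known in this system is that ample polymerase tends to hold core outside the nucleus, so a modest nuclear phenotype could be hidden and the residue wrongly dismissed.

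Repeat with a polymerase-to-core mass ratio below 1:5, such as 225 ng to 1,575 ng, and also with empty vector replacing polymerase. Call the mutant cytoplasmic only if it stays so without the helper. Since wild type can itself be nuclear early or at low expression, measure it in both conditions with identical dose, timing and antibody, and confirm similar core levels by immunoblot.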